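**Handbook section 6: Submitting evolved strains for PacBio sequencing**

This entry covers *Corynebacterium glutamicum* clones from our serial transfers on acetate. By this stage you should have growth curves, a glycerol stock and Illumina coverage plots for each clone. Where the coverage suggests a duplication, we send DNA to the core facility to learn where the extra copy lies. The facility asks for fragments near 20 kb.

Lyse these clones with Zymolyase and mixed detergents. Reserve the bead beater for PCR, Illumina and RNA samples, because it can reduce DNA to 2–8 kb. Detergent alone is unlikely to open the cells, even if you wait longer.

1. **Spin down 25 ml of saturated overnight LB culture for 5 minutes at 4,000 × g.** This concentrates the cells and removes the medium. Prepare a second pellet for any new strain.
2. **Take up each pellet in 2 ml of lysis buffer.** It contains 2% (w/v) SDS, 2% (v/v) each of Triton X-100 and Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. Omit nothing, because it is not known which components are dispensable.
3. **Add 30 units (0.3 mg) of Zymolyase 100T.** The yeast reagent is intended. Although these bacteria have no yeast glucan, the product carries protease as well as glucanase, so a pure glucanase may not replace it. Leave it out of the second tube to see whether it helps.
4. **Heat at 50°C for 30 minutes.** This is meant to encourage the protease, so do not substitute a cooler yeast incubation.
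5. **Move to 37°C for 3 hours, inverting occasionally.** Watch for thickening, which signals the release of long DNA.
6. **Extract with phenol:chloroform:isoamyl alcohol in the hood, then precipitate with isopropanol.** This removes protein and recovers DNA. Invert and use wide-bore tips to limit breakage.
7. **Quantify by fluorometry and run a low-percentage gel.** There is no established yield, but the size should be near 20 kb. Suspect shearing or degradation if it smears below 10 kb, and poor lysis if a thin lysate gives little DNA.

Passing these checks does not guarantee 20 kb reads. Keep the control tube, because the recipe has had little validation and the role of the protease remains a hypothesis.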